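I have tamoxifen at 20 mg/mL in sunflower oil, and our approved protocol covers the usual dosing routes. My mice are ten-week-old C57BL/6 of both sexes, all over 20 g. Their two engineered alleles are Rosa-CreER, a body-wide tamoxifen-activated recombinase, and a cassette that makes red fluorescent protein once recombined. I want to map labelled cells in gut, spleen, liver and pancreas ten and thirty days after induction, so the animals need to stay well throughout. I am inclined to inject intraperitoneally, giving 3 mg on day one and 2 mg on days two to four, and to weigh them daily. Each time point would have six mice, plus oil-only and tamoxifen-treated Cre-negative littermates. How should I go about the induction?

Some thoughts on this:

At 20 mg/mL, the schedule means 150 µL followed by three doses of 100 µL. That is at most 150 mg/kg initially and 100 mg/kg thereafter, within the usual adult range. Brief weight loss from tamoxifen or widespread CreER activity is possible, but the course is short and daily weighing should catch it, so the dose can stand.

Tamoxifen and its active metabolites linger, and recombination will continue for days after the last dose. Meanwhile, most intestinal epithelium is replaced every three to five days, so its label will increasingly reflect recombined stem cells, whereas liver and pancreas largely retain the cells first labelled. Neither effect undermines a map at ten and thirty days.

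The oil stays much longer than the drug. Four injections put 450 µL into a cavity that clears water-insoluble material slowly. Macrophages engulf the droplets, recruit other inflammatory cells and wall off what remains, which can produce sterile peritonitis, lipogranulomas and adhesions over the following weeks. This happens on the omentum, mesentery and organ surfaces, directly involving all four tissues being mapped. The practical question is how much that reaction matters in these particular animals. With sterile oil in doses of 100 to 150 µL, it is generally limited and superficial. Any red inflammatory cells clustered around droplets should be recognisable in sections, apart from the crypts, splenic pulp, liver plates and acini being mapped. Oil-only littermates provide a reference for such changes.

Nor does the genotype give a reason to expect an exaggerated response. An induced allele that impaired repair or made cells readier to die could magnify a minor abdominal insult. Here the cassette simply makes a fluorescent marker, so the tissues should cope as they do in other healthy CreER adults.

The intraperitoneal plan can therefore proceed as written, with 150 µL on the first day and 100 µL on each of the next three. Keep the controls and daily weights, use aseptic technique, and apply the protocol's usual weight-loss limits. There is good reason to expect well animals and interpretable labelling at ten and thirty days.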